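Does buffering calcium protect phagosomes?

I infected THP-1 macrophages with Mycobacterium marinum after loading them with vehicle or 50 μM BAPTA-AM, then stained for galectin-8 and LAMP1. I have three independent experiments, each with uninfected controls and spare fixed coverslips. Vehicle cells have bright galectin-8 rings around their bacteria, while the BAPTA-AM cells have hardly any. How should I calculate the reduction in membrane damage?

Best answer: Your treatment chelates Ca²⁺, and your only damage marker can need local Ca²⁺ leakage to be recruited. Those rings could vanish even if damage worsened.

Co-stain the spare coverslips for galectin-3, whose recruitment survives chelation. Count its compartments per cell independently of galectin-8, subtract each arm's uninfected mean, and compare arms paired by experiment. Report galectin-8 separately as a response.

If galectin-3 holds or rises, suspect failed galectin-8 recruitment. Galectin-3 favours extensive damage, so use release of preloaded dextran to assess small lesions, or to confirm protection if both markers fall.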